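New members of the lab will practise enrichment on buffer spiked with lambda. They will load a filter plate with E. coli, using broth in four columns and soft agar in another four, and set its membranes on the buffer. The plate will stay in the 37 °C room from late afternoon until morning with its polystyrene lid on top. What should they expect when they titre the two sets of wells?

Expect phage from the broth and none from the soft agar if the lid is the only cover. With adhesive film, both yield phage and the broth titres are higher. Run the exercise as follows.

1. Remove the underdrain so that the membranes can touch the sample.
2. Load replicate wells with host in broth, host in 0.5% agar and medium alone. The last group shows how much phage arrives without multiplying.
3. Seal the wells with Microseal B PCR film. This step matters most, because a loose lid can make even a spiked sample look negative in agar.
4. After incubation, mix the agar with phage buffer to release the phage, then filter and titre the wells individually so that they can be compared.
5. Count a host well as enriched only if it exceeds the medium-only wells, since diffusion can match the reservoir's titre. If sealed medium-only wells lack phage, check membrane contact, passage and phage survival.
6. Treat a negative obtained under a loose lid as unresolved, and repeat it under film.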